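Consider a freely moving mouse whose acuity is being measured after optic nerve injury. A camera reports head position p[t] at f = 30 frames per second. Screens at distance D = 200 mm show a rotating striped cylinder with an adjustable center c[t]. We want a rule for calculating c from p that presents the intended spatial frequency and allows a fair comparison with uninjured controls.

An offset d = |p − c| produces a fractional frequency error of up to roughly d/D. This suggests setting c[t] = p[t].

However, a head jump of size J then shifts the cylinder by J in one frame, slightly after the movement. Stripes on one side expand at a fractional rate of order fJ/D. If this looks like looming, the mouse jumps again. Thus p drives c and c drives p, permitting oscillation even with perfect tracking.

To weaken that feedback, divide the correction into N steps of J/N. This gives

c[t] = (p[t] + ... + p[t−N+1])/N.

Expansion after a jump becomes N times slower, at a lag of (N−1)/(2f). With N = 20, the lag is about 0.3 seconds, and a temporary 10 mm offset costs only about 5%. Rotation and scored head angles stay outside this filter.

Geometry cannot tell us what expansion a mouse tolerates, and the loop has only observational support. Therefore, log p and c in live mice, increase N from 20 until mutually triggered jerks vanish, and fix it for both groups.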